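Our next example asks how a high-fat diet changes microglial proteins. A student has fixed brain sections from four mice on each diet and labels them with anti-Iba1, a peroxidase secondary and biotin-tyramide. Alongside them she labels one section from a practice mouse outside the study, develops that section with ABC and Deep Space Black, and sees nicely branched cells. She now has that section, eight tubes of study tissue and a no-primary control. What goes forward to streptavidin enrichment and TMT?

Take all eight study samples and the control through the same preparation, and leave the practice section with the microscopy records.

Remember when a staining check does create a problem. If the stained tissue is one of your replicates, you may be tempted to discard it over the bound avidin, losing precision even though hot SDS leaves it usable. In that case you keep it and confirm that it matches its unstained partners. Here, however, the only section that met ABC came from a mouse belonging to neither diet group. Setting it aside costs nothing. She still has four animals per diet and no staining effect to assess.

So she proceeds in the ordinary way. She sonicates each sample in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate and heats it to 99 °C for an hour. She clears the lysates, evens out the protein, reduces and alkylates, and performs the capture in 2% SDS. After washing and digestion, she randomizes the channels, runs routine quality checks and compares the diets.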